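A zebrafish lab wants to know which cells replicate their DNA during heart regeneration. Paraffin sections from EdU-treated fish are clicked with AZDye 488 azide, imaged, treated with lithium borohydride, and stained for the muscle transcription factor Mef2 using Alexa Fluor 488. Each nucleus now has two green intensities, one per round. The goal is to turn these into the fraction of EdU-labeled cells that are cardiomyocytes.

With background subtracted and settings matched, round one measures EdU, E. Round two measures S = M + rE, where M is Mef2 and r is the fraction surviving borohydride.

Reading S as M requires r near zero. Antibody-bound Alexa Fluor 488 satisfies this, but clicked AZDye 488 stays bright through repeated treatments. EdU-labeled nuclei therefore appear positive even when M = 0.

Eliminate rE by moving Mef2 to another channel, or by imaging and bleaching it before clicking, which still works after borohydride.

The evidence is qualitative and from mouse paraffin sections, so check fish tissue by imaging between bleaching and restaining.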